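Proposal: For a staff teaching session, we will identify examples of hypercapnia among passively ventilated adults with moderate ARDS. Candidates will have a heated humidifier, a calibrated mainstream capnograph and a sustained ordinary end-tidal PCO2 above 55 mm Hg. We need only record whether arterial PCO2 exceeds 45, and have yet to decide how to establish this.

Review: The proposal relies on a quickly sampled proxy, and samples given little time to equilibrate can understate their source. That is probably part of why end-tidal values run low in ARDS. The gap is not simply fixed dead-space dilution: in non-severe disease, a 10-second hold and 4-second expiration close it on average, reading 1–2 mm Hg above arterial with a standard deviation near 3.

Underestimation will doubtless occur here too, but it could mislead you only by pulling a hypercapnic patient below the threshold. Every candidate already reads more than 10 mm Hg above it, and recovering the missing amount would only put them further over. Use the ordinary end-tidal readings, without a hold or correction, and classify these patients as hypercapnic.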